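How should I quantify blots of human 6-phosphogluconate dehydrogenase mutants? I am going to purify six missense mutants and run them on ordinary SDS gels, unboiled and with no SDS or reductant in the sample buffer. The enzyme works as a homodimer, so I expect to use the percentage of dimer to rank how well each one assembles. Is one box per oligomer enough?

Your gel and running buffer still contain SDS, so you will be measuring which complexes survive the run. Those need not be the ones that work. Purified human G6PD shows the danger: its wild type comes out mainly as monomer in this format, and some severely impaired variants remain as a slowly migrating dimer. Different groups get different results with G6PD, and your enzyme may not follow it, so find out before ranking anything.

Take wild type and a mutant already known to be badly defective. Run them side by side at one concentration on at least three occasions, and measure NADPH production from those same stocks. Give every distinct band its own box, including closely spaced dimers, and divide by the summed signal in the lane.

Should the bad mutant repeatedly show more of a slow dimer and less monomer, count that against any unknown that shares it. Should the controls be indistinguishable, the blot cannot rank your mutants.

For your six, replace percentage dimer with size-exclusion profiles as the starting measure of assembly, and get activity and melting temperatures for all of them.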